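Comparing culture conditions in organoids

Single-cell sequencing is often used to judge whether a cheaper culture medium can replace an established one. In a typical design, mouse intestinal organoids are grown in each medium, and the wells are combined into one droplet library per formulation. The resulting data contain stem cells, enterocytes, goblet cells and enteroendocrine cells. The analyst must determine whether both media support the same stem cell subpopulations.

The choice of input genes should begin with the complete dataset. Within stem cells alone, a gene elevated by library preparation is indistinguishable from one induced by the medium, and standard exclusion lists miss some such genes. Cmss1 and Cdk8 are easily overlooked examples.

1. Calculate the log2 fold change between libraries separately for every major lineage.
2. Flag genes that exceed 1 in all lineages or fall below −1 in all lineages.
3. Retain coordinated programs, since a medium can affect every cell. Treat scattered, functionally unrelated hits as probable artifacts.
4. Add those hits, Cmss1, Cdk8, Gm42418 and Malat1 to the customary exclusions, checking each symbol against the annotation.
5. Select 3,000 variable genes in the stem cells, subtract the exclusions, and use the top 2,000 remaining for scaling and PCA. Leave the counts intact.

Support for the named genes is observational. Their influence should be checked by repeating the clustering with them included and comparing loadings, markers and library composition. Only independent libraries from replicate cultures can firmly distinguish medium from batch.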